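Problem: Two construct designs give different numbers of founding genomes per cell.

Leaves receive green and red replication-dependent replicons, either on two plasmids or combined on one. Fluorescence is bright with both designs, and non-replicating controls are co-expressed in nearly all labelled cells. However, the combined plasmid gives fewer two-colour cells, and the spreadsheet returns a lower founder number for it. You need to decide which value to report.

Likely cause: The spreadsheet converts the two-colour fraction assuming equal founding by each colour. On a shared plasmid, one replicon may supply only a third of founders, or much less. The reason is not established, so measure the skew for your construct. Ignoring it can cost about half the estimate.

Remedy: Recalculate both designs before choosing a value.

1. Record green-only (G), red-only (R) and two-colour (B) counts for every repeat. Markedly unequal G and R indicate skew.
2. Replace the spreadsheet formula with λg = ln(1 + B/R) and λr = ln(1 + B/G).
3. Report λ = λg + λr together with the green share, λg/λ.
4. Compare designs using intervals from resampling whole leaves.

If the estimates now agree, colour imbalance accounts for the discrepancy. If they still differ, vary the inoculum tenfold to look for delivery limits, and check that replicons are not spreading between cells.

If one single-colour class is empty, λ has no finite upper bound, so score more cells. If only the two-colour fraction was saved, label the result a lower bound.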